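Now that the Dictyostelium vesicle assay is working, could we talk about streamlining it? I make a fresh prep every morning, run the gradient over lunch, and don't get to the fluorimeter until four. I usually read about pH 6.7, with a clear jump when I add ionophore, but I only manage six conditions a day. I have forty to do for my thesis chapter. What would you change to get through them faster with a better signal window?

I'd drop the gradient, since only dextran-loaded compartments report. Your pH 6.7 suggests they run down during purification and waiting, and ATP may not restore them.

1. Load with FITC-dextran at 2 mg/ml for 15 minutes and chase for 15, since long chases label near-neutral postlysosomes.
2. Lyse in cold 210 mM sucrose, 20 mM HEPES/Tris (pH 7.3), 6 mM K2SO4 and 6 mM NaCl with protease inhibitors, clear at 800 g for 5 minutes, and pellet at 15,000 g for 15. Read within an hour.
3. Assay in the same buffer with 1 mM ATP and 2 mM MgCl2.
4. Use a black 96-well plate (excitation 490 and 440 nm, emission 520), finishing with nigericin. Fourteen conditions in triplicate daily gives three independent repeats in nine days.

Monovalent ions above roughly 25 mM during isolation can clump and alkalinise these vesicles. Salt and gradient effects vary between labs, so compare pH and clumping once in low versus usual salt, and crude versus gradient material.

Bracket each run with controls to catch drift. Without a plate reader, stagger incubations and take cuvette endpoints.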